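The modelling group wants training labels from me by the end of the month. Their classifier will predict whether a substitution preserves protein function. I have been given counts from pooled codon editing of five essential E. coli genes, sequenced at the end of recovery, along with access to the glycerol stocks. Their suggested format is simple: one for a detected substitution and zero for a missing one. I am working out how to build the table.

If I export these counts, some ones will be broken proteins whose cells had not yet disappeared. Worse, that error will be commonest in the gene that depletes most slowly, and the classifier could learn it as biology. No standard correction will tell me which labels are wrong.

So the labels must come from passaged pools. After overnight expansion, I will sample generation zero, split each pool three ways, and grow for 15 generations, also sampling at 5 and 10. I will keep OD600 at or below 0.5 and transfer around 1,000 edited cells per variant.

For each gene, I will graph the proportion of edits below about ten reads at similar depth. Labels get assigned at a shared generation where all five graphs are nearly level, even if that requires more passages.

Substitutions present then get a one, with a warning on any still falling steeply. Those that dropped out get a zero. I will mark those never seen as uncertain, because editing may have failed, and check catalytic positions before sending anything.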